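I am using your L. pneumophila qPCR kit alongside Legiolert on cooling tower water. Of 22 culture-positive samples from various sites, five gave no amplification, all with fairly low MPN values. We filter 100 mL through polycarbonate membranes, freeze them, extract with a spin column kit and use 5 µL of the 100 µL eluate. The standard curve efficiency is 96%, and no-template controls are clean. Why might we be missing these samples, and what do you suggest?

Most likely, those five samples fall below the detection limit of the whole workflow, with inhibition and Legiolert false positives the next possibilities. Your curve and controls show that the reaction works on clean DNA, but they test neither recovery nor inhibition.

If you still have the five trays, check them first, since other bacteria can also turn wells brown or turbid. Test broth from positive wells by qPCR after heat lysis and 1:100 dilution, or subculture on BCYE with and without cysteine and identify the colonies, working in a biosafety cabinet.

If the wells confirm or the trays are gone, I would rerun the extracts neat and at 1:10, in triplicate. Also spike a separate well of each with about 1,000 copies of standard and compare it with spiked water.

Each reaction represents only 5 mL of water. At 1 organism/mL, that is about five copies with perfect recovery, and just one at a plausible 20%, which would miss over a third of the time. At 10 to 100 MPN/mL, chance alone becomes less convincing.

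- If the spike amplifies normally and unspiked replicates are sporadically positive, there is too little target. Filter 500 mL, across several membranes if necessary, and elute in 50 µL for up to ten times more per reaction.
- If the spike is delayed by more than about two cycles, or dilution restores amplification, the extract is inhibited. Add an inhibitor removal step, particularly before increasing the filtered volume.
- If the spike is normal but everything else stays negative, check recovery by adding a known number of cells to tower water before filtration. Low recovery usually improves with bead beating the membrane directly in lysis buffer, because rinsing leaves cells behind and pelleting after thawing loses released DNA.
- If recovery is good too and the trays are gone, suspect Legiolert false positives. Label those results presumptive and resample.

For future runs, add a process control to every sample and freeze a spare membrane. Confirm randomly chosen positive wells from each tray before discarding it, because false positives can dominate one sampling point while others read true. If any fail, test the rest and recalculate the MPN from confirmed wells. Occasional disagreement will remain near the limit, and a confirmed culture positive should stand even when qPCR on the water is negative.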